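Can a preparation make a molecule that the sample never contained? When transfer RNA is digested for mass spectrometry, certain heavily modified uridines emerge partly as an unidentified heavier product, probably formed during cleavage. Counting only the expected nucleoside understates them. In general, a reactive step can divert some material into a relative that nobody is counting.

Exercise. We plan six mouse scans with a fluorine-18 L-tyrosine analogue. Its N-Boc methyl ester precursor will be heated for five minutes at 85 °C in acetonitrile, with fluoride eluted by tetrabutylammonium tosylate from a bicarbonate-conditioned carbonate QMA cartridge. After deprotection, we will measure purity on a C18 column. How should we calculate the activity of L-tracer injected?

Solution. The calculation assumes that heating changes only the intended bond, although the molecule has another sensitive site. Here labeling corresponds to digestion, and the D enantiomer, probably formed through loss of the alpha proton to base, is the uncounted relative. Unlike the heavier uridine product, it hides inside the expected peak. Activity multiplied by C18 purity will therefore overstate the L dose, and uptake of a mixture will be credited to one enantiomer.

The neutral salt gives little protection, because it releases basic anions from the resin. Bicarbonate conditioning even raises the aqueous eluate's pH above that after a water rinse. Expect roughly 60% L and 40% D, little better than with hydroxide. Measure the L fraction by chiral HPLC, after confirming that a racemic standard resolves, and multiply by that as well. Since arithmetic cannot remove D-tracer from the scans, first switch to an N-trityl tert-butyl ester, which can give over 99% enantiomeric excess, and rinse the cartridge with 2 mL of water alone.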